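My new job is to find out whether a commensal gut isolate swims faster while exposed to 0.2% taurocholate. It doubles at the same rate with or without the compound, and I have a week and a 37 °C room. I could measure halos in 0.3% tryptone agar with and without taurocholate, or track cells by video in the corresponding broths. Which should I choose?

Toxicity would be most people's first concern, but the unchanged doubling time reassures me. What bothers me is that one method puts the test substance into the measuring device. Whenever a treatment can alter a step that produces the signal, that alteration gets booked to the biology. I remember that the nuclear import inhibitor importazole can lower the overall amount of a tagged protein, possibly by hindering its expression, so a faint nuclear signal exaggerates the import block.

My device would be the gel. If taurocholate loosened it, unchanged cells would probably travel farther. I might announce stimulation that isn't there, or overlook real slowing.

Bile salts can soften 0.3% LB agar at just 0.1%. That rests on qualitative evidence from one preparation, so for pure taurocholate in tryptone I can only suspect it. I could pre-expose cells, wash them and use plain plates, but the response might disappear before a halo formed.

I'll take the video route, growing and keeping cells in each broth and comparing motile fraction and path length per second. If plates are wanted too, I'll first see how far identical beads sink in sterile gels at 37 °C, trying 3.0 to 4.5 g agar per litre with taurocholate, and use the closest match to the control.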